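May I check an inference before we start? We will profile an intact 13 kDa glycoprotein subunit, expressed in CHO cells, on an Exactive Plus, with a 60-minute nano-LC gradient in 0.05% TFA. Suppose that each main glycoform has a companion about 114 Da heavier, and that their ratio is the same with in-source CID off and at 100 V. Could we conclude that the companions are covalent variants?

You would be inferring a strong bond from its survival of a treatment whose strength you know only from a dial. If the treatment transfers little energy, weak and strong attachments both survive, and the test can't distinguish them.

In your case the spacing matches bound TFA, at 113.993 Da, so you would risk reporting a mobile-phase adduct as a product variant. On an Exactive Plus, these adducts can hold at roughly 30% from zero to 100 V. Your supposed result therefore wouldn't establish covalency.

Use All Ion Fragmentation at 10 eV instead. Although that is its lowest setting, it takes TFA adducts down to roughly 3%, probably because collisions in the cell deposit energy more effectively. That figure rests on one protein, so add a chemical check. Merely halving the TFA or blending it won't serve, as adducts persist. Replace all of it with 0.05% difluoroacetic acid and keep the cell on. Adducts should then all but vanish, with any remainder spaced by 96 Da, while a covalent variant should stay at +114.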